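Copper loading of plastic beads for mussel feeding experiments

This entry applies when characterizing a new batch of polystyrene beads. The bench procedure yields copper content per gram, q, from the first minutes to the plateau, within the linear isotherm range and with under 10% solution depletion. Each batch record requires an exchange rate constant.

Fit with a free intercept and discard the origin.

1. Use q = qe − (qe − q0)exp(−kt), fitting plateau qe, intercept q0 and constant k. Early diffusion loads beads rapidly, so forcing zero can inflate k up to about tenfold and misrank batches despite attractive fits.
2. Exclude (0,0) even for clean beads, because it reinstates much of that error.
3. Inspect the earliest residuals before recording k. A trend suggests that the diffusion transient extended into sampling and needs explicit modelling.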